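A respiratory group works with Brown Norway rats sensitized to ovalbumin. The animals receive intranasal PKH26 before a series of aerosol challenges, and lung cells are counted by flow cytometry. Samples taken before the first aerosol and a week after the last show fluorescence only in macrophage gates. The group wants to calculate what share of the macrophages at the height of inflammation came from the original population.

A membrane dye marks whichever cell currently holds the labeled membrane. Suppose a gate contains M macrophages with labeled fraction p, and D dendritic cells with labeled fraction q. Then:

Observed labeled fraction = (pM + qD)/(M + D).

The labeled count is thus inflated by qD. Because q can rise transiently during allergen challenge, baseline, saline and endpoint samples cannot estimate it. Neither can monocytes or granulocytes, which may remain negative.

It follows that q must be measured in challenged animals during greatest macrophage turnover, preferably on two days. Use three or four labeled rats per group, including saline controls, plus an undyed challenged rat for thresholds. Identify dendritic cells independently of dye, using markers validated in rats, and record positive counts and fractions. If q rises, tighten the gate to shrink D and see whether the result holds.

Compare p with each compartment's measured starting value, since interstitial gates can label too. A decline suggests recruitment or dye dilution. The supporting evidence is limited and comes from mice, so measure the effect in rats directly.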